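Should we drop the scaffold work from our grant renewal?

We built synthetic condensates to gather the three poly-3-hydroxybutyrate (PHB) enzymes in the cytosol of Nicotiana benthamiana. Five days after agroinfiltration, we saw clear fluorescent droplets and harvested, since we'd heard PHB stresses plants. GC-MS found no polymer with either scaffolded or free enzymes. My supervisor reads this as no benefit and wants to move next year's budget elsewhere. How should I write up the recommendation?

Hold the recommendation, because two values below detection cannot tell you whether one is several times the other. Cytosolic PHB accrues slowly enough that working pathways can read blank on day 5, despite excellent expression. Your precaution against stress probably removed the signal you needed.

Base the budget on a repeat with **a second infiltration on day 5 and harvest on day 13**.

1. Set up scaffolded, free-enzyme and pathway-free groups, with around ten biological replicates each, on plants four to five weeks old. Use equal parts of pathway and P19 strains at one OD600, either 0.5 or 1.0, and label the infiltrated regions of mature leaves.
2. Five days in, deliver fresh batches of the same mixtures to those regions in all three groups.
3. Eight days after that, document any damage and freeze about 100 mg of weighed tissue per replicate.
4. Grind it and do three one-hour washes at 55°C, using methanol, ethanol and ethanol again.
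5. Add methyl 3-hydroxyvalerate as internal standard, 0.5 mL chloroform, 1.7 mL ethanol and 0.2 mL hydrochloric acid. Hold at 100°C for four hours.
6. Separate the phases with 4 mL of 0.9 M sodium chloride and silylate part of the lower one. Convert the m/z 189 to 203 ratio (product to standard) into PHB using a pure-polymer calibration.

Check that the free-enzyme reference is quantifiable and above the pathway-free group. Only then calculate the scaffolded-to-free yield ratio, with its uncertainty, for your supervisor.

Condensates can raise yield severalfold, but they can also increase enzyme abundance, so don't attribute any gain to faster catalysis alone. Free enzymes may be invisible on a final blot and still have made polymer.

Day 13 isn't established as the best date, and it is unclear how much the second delivery adds. Keep both unless your own pilot justifies a shortcut.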